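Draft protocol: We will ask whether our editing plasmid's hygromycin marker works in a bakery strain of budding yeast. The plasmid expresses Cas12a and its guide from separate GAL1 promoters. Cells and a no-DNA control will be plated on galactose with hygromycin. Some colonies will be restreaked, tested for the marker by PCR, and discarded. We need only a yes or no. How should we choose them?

Comments: These cells will grow under a burden, which favours any that escape it. Among T cells carrying an HIV reporter, those with silent copies probably overtake the rest, distorting late counts.

Escape may well occur here. Two GAL1 promoters can recombine, probably removing editing machinery, and the large colonies tend to be poorly edited. Anyone seeking edits should pick small ones.

Your question, however, concerns only the marker. A resistant colony carrying it gives the same answer whether or not its editor survives, so pick in the ordinary way.

1. Confirm that the no-DNA plate is clear.
2. Take four well-separated colonies, large ones included, as soon as they are ready.
3. Restreak on hygromycin and run the marker PCR.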